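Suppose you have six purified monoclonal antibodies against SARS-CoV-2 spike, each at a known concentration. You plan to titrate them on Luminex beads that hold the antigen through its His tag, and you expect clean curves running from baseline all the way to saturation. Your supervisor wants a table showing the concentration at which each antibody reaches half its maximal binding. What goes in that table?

You may remember that EC50 does badly on these beads when we rank plasma by antibody level. For that job, we use the signal over empty beads or the area under the curve.

But look at what is in the tubes today. These antibodies are purified, and you already know how much you have. Your question is the half-maximal binding concentration, which is exactly what EC50 means, and clean, complete curves let you estimate it. So fit a four-parameter logistic curve to each titration and report the six EC50 values in concentration units.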